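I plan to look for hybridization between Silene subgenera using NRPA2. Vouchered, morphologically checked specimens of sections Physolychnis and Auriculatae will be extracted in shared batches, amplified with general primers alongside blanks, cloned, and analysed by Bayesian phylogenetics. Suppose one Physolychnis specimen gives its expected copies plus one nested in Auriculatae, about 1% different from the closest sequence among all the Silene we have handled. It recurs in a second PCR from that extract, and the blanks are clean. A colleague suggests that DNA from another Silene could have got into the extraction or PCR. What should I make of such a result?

I picture a stray Auriculatae molecule landing in the tube during a shared extraction. It waits in the freezer, amplifies with the general primers, and turns up whenever that extract is used, while the blanks stay clean. So recurrence and clean blanks alone don't answer my colleague.

But nothing on that journey rewrites it much, so it should emerge essentially identical to its source. A 1% difference means roughly five to ten substitutions in 500 to 1,000 bases. Polymerase errors might give a clone one or two, occasionally more, but would not repeat the same set in a separate PCR. Switching templates midway could make a novel chimera, but that would show blocks matching the two parents and would hardly recur identically.

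Could it be an unrecovered allele from another specimen? That requires a molecule missed in its own extract, where it is abundant, yet recovered twice as a trace contaminant. I find that possible but unlikely.

I would therefore read this as a real copy in the plant, most likely acquired through hybridization with an Auriculatae lineage, since retained ancestral variation would hardly be so similar across subgenera. I would confirm it with a fresh, separate extraction and copy-specific primers, then use other loci and ploidy to distinguish introgression from allopolyploidy.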